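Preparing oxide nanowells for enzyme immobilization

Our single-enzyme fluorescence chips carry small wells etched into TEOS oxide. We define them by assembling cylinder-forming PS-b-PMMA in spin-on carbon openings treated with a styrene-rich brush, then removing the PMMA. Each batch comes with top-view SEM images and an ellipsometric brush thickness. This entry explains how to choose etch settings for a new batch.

1. Anneal lamellar PS-b-PMMA, 1.25 periods thick, on carbon and oxide coupons with and without brush. One brush can give the two materials opposite preferences, so its composition is an unreliable guide.

2. Score optical islands as PS-wetting and holes as PMMA-wetting. Use bare oxide as the PMMA-wetting standard, because this reading assumes PS on top and hot anneals weaken that preference.

3. Expect a plug if the walls favor PS and the floor favors PMMA. PMMA blocks line the floor and hold their PS blocks beneath the cylinder, where acetic acid cannot clear them. PMMA-wetting walls remain untested.

4. Always measure the developed residue by cross-sectional TEM when geometry, fill or grafting is new. It can be tens of nanometers, which neither top views nor brush ellipsometry will reveal.

5. Apply directional oxygen plasma for thickness divided by in-hole rate, plus overetch, before the fluorocarbon step. Check the mask margin, because the mask erodes too.

6. Strip and measure the wells, since only the oxide shows whether transfer succeeded.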